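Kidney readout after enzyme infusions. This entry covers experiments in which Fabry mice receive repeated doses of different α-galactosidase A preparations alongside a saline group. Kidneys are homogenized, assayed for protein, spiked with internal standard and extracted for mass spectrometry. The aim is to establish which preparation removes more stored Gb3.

The usual first move is to add up every Gb3 peak. That shrinks treatment differences, because roughly half of untreated kidney Gb3 hardly responds.

1. Acquire species with zero, one and two extra ceramide hydroxyls (15.9949 Da each), because hydroxylation marks the resistant forms.
2. Sum each class per mouse, normalized to standard and protein, so that animals are comparable.
3. Compare preparations by their non-hydroxylated geometric mean ratio and its confidence interval, since this class responds.
4. Report each hydroxylated class as 100 × treated/saline, which checks its resistance and shows what remains stored.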